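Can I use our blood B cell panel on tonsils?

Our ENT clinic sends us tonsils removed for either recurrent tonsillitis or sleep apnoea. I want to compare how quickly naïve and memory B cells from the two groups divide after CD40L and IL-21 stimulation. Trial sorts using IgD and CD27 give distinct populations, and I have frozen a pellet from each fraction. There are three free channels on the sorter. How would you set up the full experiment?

Use those pellets before you use the free channels. Memory cells often respond faster, so unequal numbers in your naïve wells could resemble an intrinsic difference. A post-sort run with the same antibodies would not reveal them.

In blood, an IgD+ CD27− gate applied computationally to CITE-seq data may contain close to a third memory cells, with the amount depending on disease. Real fluorescence sorts seem to be overwhelmingly unmutated, and the discrepancy is unresolved. Results are mixed across labs and may not carry over to tonsil, so find out directly.

1. Sort on CD19, IgD, IgM, CD27 and CD38, using CD38 to help exclude germinal centre cells and plasmablasts. Keep the heterogeneous IgD− CD27− fraction separate, and state how you defined each population.
2. Most importantly, sequence receptors from every donor's fractions. Expect near-germline IgM/IgD in naïve cells. Count mutations in each sequence, because unswitched memory passes an isotype check. One or two changes are weak evidence, whereas ten or so suggest antigen experience. Remember that plasmablasts make so much immunoglobulin RNA that bulk reads exaggerate their numbers.
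3. If the fractions are clean, keep your panel.
4. If they are contaminated, consider CD20, CD21 and CD24. Inside each existing gate, view CD20 against CD24 and then CD21 against CD24, enclosing the dense population with polygons to capture intermediate staining. The blood starting points are CD20-low/mid, CD24-low/mid, CD21-mid for naïve; CD24+, CD20-low/mid, CD21-high for switched memory; and CD24+ for unswitched memory. These rest solely on computational testing, and tonsil staining may differ.
5. Try any new gates on both patient groups to see whether you can still fill your wells. Expect modest purity gains, substantial losses and the exclusion of CD21-low cells.
6. Compare contamination between groups whichever gates you choose, since narrowing them can leave the disease bias intact. If it differs, test whether the proliferation effect survives adjustment for it.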